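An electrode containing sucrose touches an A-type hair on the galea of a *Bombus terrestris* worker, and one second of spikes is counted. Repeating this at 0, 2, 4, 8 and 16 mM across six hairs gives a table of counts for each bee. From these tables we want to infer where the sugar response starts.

Sugar-driven spikes, S, cannot be sorted from water-driven spikes, W, so at concentration c we observe N(c) = S(c) + W(c). Subtracting the blank gives:

N(c) − N(0) = S(c) − [W(0) − W(c)].

Nonstimulating sugars suppress W. Assuming sucrose does too, the bracket grows toward W(0), concealing sugar responses. An additive position term is constant across concentrations and cannot absorb it. The error is reliably small only where W(0) is small. Therefore, estimate thresholds from the three most distal hairs in every bee, excluding the more water-responsive hairs 4–6. This pattern has limited support, so verify it beforehand with water.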